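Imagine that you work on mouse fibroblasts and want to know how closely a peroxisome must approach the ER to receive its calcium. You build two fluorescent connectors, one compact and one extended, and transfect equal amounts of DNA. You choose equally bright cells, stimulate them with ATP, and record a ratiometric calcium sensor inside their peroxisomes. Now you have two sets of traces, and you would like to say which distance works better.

What did equal brightness buy you? It matched total protein. Yet one connector might coat peroxisomes and collect them beside the nucleus while the other stays largely diffuse. And both are working on top of the cell's own tether, ACBD5. Two connectors can each boost uptake with that help, although only one can restore it when the help is gone.

So first, and above all, set up six conditions: each connector and a non-bridging control, with either control or mouse ACBD5 siRNA. Deliver siRNA 72 hours before imaging, and connector and sensor plasmids 24 hours before.

Second, verify the knockdown by immunoblot and film the peroxisomes, which should move faster once detached. Film before stimulating, since stimulation can slow them.

Third, measure in every cell what fraction of the connector lies on peroxisomes and how far they are from the nucleus. Compare constructs only where their peroxisomal signals overlap.

Fourth, release ER calcium in calcium-free buffer. In HeLa cells you would use 100 µM histamine; here, use your validated ATP dose. After recovery, add 1 mM calcium. Knockdown should reduce the first response and largely preserve the second.

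Fifth, report baseline, peak, and peak minus baseline, and repeat with a cytosolic sensor. A bigger rise may just reflect a lower starting point.

Sixth, test the connector-by-knockdown interaction itself, counting independent transfections as your replicates. Ask whether it holds at comparable targeting and position.

Finally, speak of distance only if electron microscopy shows different gaps, with targeting, position, contact extent and cytosolic responses all comparable. Short of that, you have a construct effect, which might even reflect linker stiffness.

This reasoning rests on limited HeLa evidence, and the matching is an untested precaution. Run a pilot to see how much ACBD5 matters in your fibroblasts.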